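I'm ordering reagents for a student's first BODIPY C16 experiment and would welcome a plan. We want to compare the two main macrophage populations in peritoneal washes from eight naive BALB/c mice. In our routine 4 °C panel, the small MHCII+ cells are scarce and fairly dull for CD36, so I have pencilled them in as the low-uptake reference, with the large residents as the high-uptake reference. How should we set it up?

Drop those reference labels, or your student may discard a good run. Small MHCII+CD206+ cells from naive peritoneum should accumulate more probe than residents. Your panel captures their chilled state, but 20 minutes at 37 °C is enough for MHCII-high cells to raise surface CD36. Release from an internal pool is plausible, though unproven.

Have the student predict from intracellular CPT1A, stained after fixation and permeabilization for two hours at 4 °C with Fc block, and from any Cd36/Pparg transcript data. Unlike size, these follow uptake in these subsets.

Each assay well needs one million cells in 200 µl RPMI containing 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. Allow 20 minutes at 37 °C, wash twice with cold BSA buffer, add viability and surface stains including CD206, and read immediately. Calculate the gap mouse by mouse, expecting higher TMRM alongside higher uptake.

Finally, compare CD36 in warmed and chilled aliquots. A background-corrected warm-to-cold ratio above one within a subset suggests that your routine panel understates availability.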